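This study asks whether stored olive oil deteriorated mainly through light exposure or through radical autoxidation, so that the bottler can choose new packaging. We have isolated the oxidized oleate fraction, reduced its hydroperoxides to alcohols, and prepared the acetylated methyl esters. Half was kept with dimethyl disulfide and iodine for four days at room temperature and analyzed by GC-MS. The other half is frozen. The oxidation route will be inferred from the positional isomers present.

**Target compounds.** We will base assignments on the mono(methylthio) alkenes of mass 342, which is 12 below the starting esters. Allylic acetates mainly undergo substitution under these conditions, so searching for ordinary adducts at 448 would miss most of the material. We expect roughly 60% thioethers and only about a quarter tris(methylthio) products, at 436.

**Assignment.** For each three-carbon allylic unit, we will add 86 to the mass of each flanking group. The C8 to C10 unit predicts m/z 199 and 229, and the C9 to C11 unit predicts 185 and 243. Adding 60 gives the supporting tris fragments, 173 and 203 or 159 and 217, possibly in several stereoisomer peaks.

**Verification.** Spectra will be read across every peak, with overlaps recorded as mixtures. Small, earlier peaks with matching spectra will be listed as probable cis isomers. Proton NMR of the thioethers in CDCl3 should show signals near 5.17 and 5.40 ppm, coupled at 15 Hz, and near 2.99 and 1.97.

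**Original positions.** Sulfur can enter at either end of a unit, so each acetate gives two thioethers. Treating sulfur positions as oxygen positions would make purely photosensitized oxidation look like autoxidation. We will therefore hydrogenate the frozen portion over Adams' catalyst without prior hydrolysis, ensure that it is fully acetylated and methylated, and locate oxygen by alpha cleavage. Each original double bond joins the other two carbons of its unit.

**Decision.** Only the hydrogenated portion will determine the route. Oxygen largely confined to C9 and C10 will support light-driven singlet oxygen attack. Comparable amounts at C8 through C11 will support autoxidation.

**Limits.** The expected yields have a narrow experimental basis and will not serve as correction factors. We will check them with a known allylic acetate at our own time, temperature and iodine loading.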